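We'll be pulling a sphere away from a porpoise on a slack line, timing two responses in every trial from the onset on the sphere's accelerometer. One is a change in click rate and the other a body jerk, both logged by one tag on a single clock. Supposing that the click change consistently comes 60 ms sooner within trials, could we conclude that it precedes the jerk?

Drift between the sound and motion records is the obvious concern, but your shared clock removes it. A subtler issue is that your starting signal may precede the animal's cue. Taking up slack turns a sphere with little change in echo, probably unnoticed, and can add around 100 ms to a latency.

For that to upset an ordering, it would have to add different amounts to the two responses. Yours share one zero in each trial, so the addition cancels exactly, even if it varies between pulls. So yes, you could conclude that the click change comes first. Keep your timing, and report the within-trial differences with their uncertainty.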